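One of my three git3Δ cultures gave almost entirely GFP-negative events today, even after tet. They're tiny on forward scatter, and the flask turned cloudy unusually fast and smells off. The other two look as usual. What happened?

That flask is almost certainly contaminated, most likely with bacteria. Tiny events, fast clouding and an off smell all fit. The contaminant has no GFP and outnumbers your pombe, so nearly everything reads as negative regardless of tet.

To confirm it, put a few microlitres under phase contrast at 40x or 100x beside a good culture. Bacteria will be specks or thin rods, sometimes swimming, and far smaller than even short git3Δ cells. Small budding cells would mean a stray yeast, and the remedy is the same.

Bleach or autoclave the culture and exclude that sample, recording why. Don't rescue it by gating or with antibiotics, because the surviving pombe have been in depleted, altered medium, which could itself change silencing. Run the cytometer's cleaning cycle, and check any samples acquired straight afterwards for carryover, which would inflate their GFP-off fraction.

Restreak that isolate from the freezer and start from a single colony in a fresh sterile flask, with a wild-type control alongside. The other two cultures are usable if they look clean under the microscope.

One bad flask suggests the flask itself or a slip during inoculation, but incubate some uninoculated medium, with and without your tet stock, at 30°C for a day or two. Replace whatever turns cloudy. If the blanks stay clear and the same isolate goes off again, its frozen stock is probably contaminated, so streak it out and refreeze from a clean colony.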